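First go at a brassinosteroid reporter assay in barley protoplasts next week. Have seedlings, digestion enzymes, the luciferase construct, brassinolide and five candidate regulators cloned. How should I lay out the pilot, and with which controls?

Establish that the reporter responds to brassinolide first, and save the five regulators for a second run.

Digest the youngest leaf tissue from roughly seven-day-old seedlings for three to four hours in 0.6 M mannitol, aiming for over 80% viability. Transfect about 100,000 cells with 10 µg DNA in 20% final PEG 4000 for 15 minutes. Include a constitutive Renilla normaliser, ideally driven by maize ubiquitin.

Split each of three independent transfections across vehicle and 1, 10, 100 and 1,000 nM brassinolide, scaling up to give about 20,000 cells per well. Match the solvent at 0.1% or less. Rest for four hours, treat, and read separate sets at 3 and 16 hours.

Include these controls:

- Untransfected cells give the background.
- Constitutive GFP shows transfection efficiency, ideally above 30%.
- Constitutive firefly checks detection and nonspecific hormone effects.
- Bikinin at about 30 µM activates signalling downstream of the receptor.

Check which way your promoter should move, since biosynthetic promoters such as DWF4 are repressed. If the response is weak, lower endogenous hormone with 1 to 3 µM brassinazole. If bikinin also fails, use qPCR of an endogenous target to distinguish a poor reporter from unresponsive cells. If only the reporter fails, try titrating in a BZR1 plasmid, in case the endogenous factor is limiting, and keep the rest short, as luciferase built up overnight may mask induction. Both ideas come from Arabidopsis cytokinin reporters, so check that they widen the gap between hormone and vehicle in barley.

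Then test each regulator against empty vector, with and without a half-maximal dose, keeping total DNA constant and repeating on three protoplast preparations.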